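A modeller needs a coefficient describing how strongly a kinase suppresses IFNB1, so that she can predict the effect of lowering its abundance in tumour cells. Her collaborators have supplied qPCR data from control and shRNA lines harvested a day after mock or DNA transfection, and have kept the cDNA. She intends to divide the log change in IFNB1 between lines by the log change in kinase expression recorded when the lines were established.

Each PCR cycle ideally doubles the product, so normalised abundance is proportional to 2^−ΔCq, where ΔCq is kinase Cq minus reference Cq. Dividing knockdown by control gives R = 2^−(ΔCq_knockdown − ΔCq_control).

Her denominator is log R. Stimulation can restore the silenced transcript without changing controls, so using resting R can understate suppression. Evidence for this is limited, so measure R in the stimulated harvest cDNA. As R approaches 1, log R approaches zero and the coefficient becomes indeterminate. In that case, estimate it using knockout cells with graded re-expression.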